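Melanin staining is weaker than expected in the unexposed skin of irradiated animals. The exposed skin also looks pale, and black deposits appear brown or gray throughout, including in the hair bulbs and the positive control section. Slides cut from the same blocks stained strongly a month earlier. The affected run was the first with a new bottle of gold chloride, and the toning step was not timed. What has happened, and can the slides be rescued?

The slides were most likely overtoned. Gold chloride replaces the deposited silver, and prolonged toning or an overly strong solution can turn black deposits gray and fade fine granules. The weak positive control and hair bulbs, together with good earlier staining from the same blocks, place the fault in this run, so the pale unexposed skin should not be read as biology. Check whether the new bottle is a 1% stock that was used in place of the usual 0.1 to 0.2% working solution.

The other possibility is weak silver impregnation, from old or overly ammoniacal solution or a cool bath. This deserves attention because brown deposits can also mean too little silver or incomplete toning. To distinguish them, take spare control sections through fresh silver together and inspect them before toning. Leave one untoned and tone the others in correctly diluted gold for 30 seconds, 2 minutes and 10 minutes. Strong staining that fades with time implicates toning. If all are strong, the original dilution, timing or silver bath was at fault. If even the untoned section is pale, extend the silver incubation and check its temperature, typically 56 to 60 °C for 30 to 60 minutes.

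Overtoning cannot be reliably reversed. If the tissue is irreplaceable, photograph a slide, remove the coverslip, rehydrate, wash thoroughly in distilled water and try repeating the silver step. This may recover enough contrast to locate pigment, but background can rise and the result should not be quantified.

Since the blocks are available, the best course is to recut and stain all comparison groups together, using the shortest toning time that gave clean black deposits. Include a section with only nuclear fast red, which shows native melanin independently of the silver chemistry. Inactivate and dispose of ammoniacal silver promptly by the local procedure, as it can form explosive deposits on standing.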